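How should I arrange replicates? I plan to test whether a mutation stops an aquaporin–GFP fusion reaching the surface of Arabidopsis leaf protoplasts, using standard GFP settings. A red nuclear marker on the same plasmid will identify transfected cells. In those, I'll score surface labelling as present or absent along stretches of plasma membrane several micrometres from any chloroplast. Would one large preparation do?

Unequal transfection would normally be the first objection, but your nuclear marker lets you count only cells that received the plasmid.

Green tissue also invites confusion between native glow and label, much as tissue matrix's changing fluorescence distorts crosslinking readings in silk gels. Chloroplast autofluorescence can mimic an envelope ring, and you may well see some. Calling those GFP would take lifetime or spectral evidence. To affect your answer, though, they would have to fall where you score, and confocal imaging readily separates structures several micrometres apart.

Keep your settings, and put the effort into independent preparations. Make at least three on different days, splitting each between wild-type and mutant constructs. Score perhaps thirty cells per construct blind, and compare the fractions with surface labelling, treating each preparation as one paired replicate.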